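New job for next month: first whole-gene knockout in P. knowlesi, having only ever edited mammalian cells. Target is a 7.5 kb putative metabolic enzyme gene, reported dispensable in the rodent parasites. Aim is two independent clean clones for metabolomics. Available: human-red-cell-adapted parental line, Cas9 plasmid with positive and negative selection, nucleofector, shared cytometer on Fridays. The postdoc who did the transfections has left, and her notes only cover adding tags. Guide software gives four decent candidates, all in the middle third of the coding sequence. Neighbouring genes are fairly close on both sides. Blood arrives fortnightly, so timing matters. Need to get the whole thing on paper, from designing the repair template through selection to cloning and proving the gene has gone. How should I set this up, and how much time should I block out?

Block out three to four months. Start with your best central guide, which leaves each arm about 4 kb from the cut. Up to about 5 kb is workable with long arms, probably because Plasmodium lacks classical end joining, so cut parasites generally use the donor or die. Use 800 to 1,000 bp arms around a GFP cassette, excluding the guide site and sparing the neighbours' promoters and UTRs. Shorter arms that suffice for tagging work poorly at this distance. Fuse the arms on one at a time with nested primers, keeping the donor to about 6 kb or less. If editing is poor, try another candidate, then two new guides, one just inside each end of the gene.

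Allow three to four weeks for constructs, practising with a tagging transfection meanwhile. Just after a blood delivery, nucleofect purified late schizonts with roughly 20 µg plasmid and 30 to 50 µg linear donor, following the postdoc's settings. Run at least two separate transfections for independent clones.

Assuming the usual hDHFR/yFCU plasmid, apply 100 nM pyrimethamine from 24 hours for five days, and expect parasites in two to three weeks. Check junctions and Friday GFP counts after recovery, since early fluorescence includes unintegrated donor. Freeze stocks, then give 1 µM 5-fluorocytosine for a week. Clone at about 0.3 parasites per well, allowing three to four weeks including expansion. Screen 8 to 12 clones per transfection if about half the parasites are green, or 30 at 10%, as efficiency may differ at your locus.

Confirm both junctions, loss of internal amplicons and restored pyrimethamine sensitivity, ideally adding genome sequencing. Grow parental controls in the same blood for metabolomics. If knockouts repeatedly disappear, switch to DiCre, since rodent dispensability may not carry over.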